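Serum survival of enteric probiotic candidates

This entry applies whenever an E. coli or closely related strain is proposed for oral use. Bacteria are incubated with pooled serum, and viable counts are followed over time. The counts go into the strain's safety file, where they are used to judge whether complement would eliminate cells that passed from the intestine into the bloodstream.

1. Inoculate washed starters 1:100 into both LB and M9 (0.4% glucose, 2 mM MgSO₄, 0.1 mM CaCl₂, essential supplements only). LB alone is insufficient, because a strain that dies in serum after LB may replicate there after M9.
2. Treat sensitive and resistant controls identically, since their behavior can shift too.
3. Harvest at matched growth phase after 16–24 hours at 37°C. Wash twice and dilute to 10⁶ CFU/mL in PBS with calcium and magnesium. Avoid broth recovery, which could undo the conditioning.
4. When feasible, include uncultured bacteria washed from fresh feces of monocolonized mice. Such cells tend to respond like M9 cultures, but few strains have been checked.
5. Combine one part suspension with nine parts normal or heat-inactivated serum, which separates complement from other effects. Plate at zero, one and three hours.
6. Record CFU(t)/CFU(0) without a ceiling, so that replication remains visible.
7. Repeat on different days and file every condition. Base the verdict on the highest survival, because no fixed factor converts one medium's result into another's.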